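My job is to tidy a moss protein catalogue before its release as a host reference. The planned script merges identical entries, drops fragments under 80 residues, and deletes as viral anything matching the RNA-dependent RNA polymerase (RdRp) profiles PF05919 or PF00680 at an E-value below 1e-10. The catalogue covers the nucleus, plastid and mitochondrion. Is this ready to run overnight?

The first two filters act on things I can see directly. The third throws proteins away on the strength of a family name. A statistical model knows nothing of its name, only the sequences it was fitted to, and any strays among them teach it to accept their own kind. Used for deletion, it will quietly remove those too.

Here the known strays are reverse transcriptase (RT) relatives, such as maturases and group II intron proteins, which have been included in both source alignments. Moss has maturases of its own. I could therefore delete real splicing factors, overstate the viral content, and leave later users believing that the genes are missing. The small E-value is no assurance, because these proteins really do resemble part of the training set.

It isn't ready. Even a strong match to these profiles does not show RNA viral origin, so the script should send matches to a holding file. I'll infer a tree from each source alignment and locate the RdRp and RT groups through their characterised members. Where both are present, I'll train separate profiles and rescore the held proteins. A clean release would spare me the split, though not a comparison with RTs.

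Only proteins scoring clearly higher against RdRp will stay on the viral list, and near ties will remain in the catalogue, flagged. Before deleting any, I'll rule out strong RT BLAST matches and RT-like cores, and require two further supports, such as a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.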